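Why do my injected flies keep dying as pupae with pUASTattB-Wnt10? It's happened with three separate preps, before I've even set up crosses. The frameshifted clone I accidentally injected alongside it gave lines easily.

Most likely, leaky Wnt10 expression is killing them. The hsp70 minimal promoter has some activity without GAL4, and injected embryos carry many plasmid copies, which can matter for a secreted signal. Three failed preps and a harmless frameshifted clone point strongly to the protein itself.

First check that your injection stock carries no GAL4, then try these in order:

1. Reclone into an attB UAS vector with gypsy insulators flanking the cassette, which can give lines where untagged Wnts fail in pUASTattB. Use the same backbone and site for constructs you'll compare, since insulators can change expression. Results with Wnts vary between labs, so inject 200 to 300 embryos alongside the frameshifted clone and check survival to adulthood before scaling up.
2. While cloning, you could dilute the DNA to about 50 ng/µl, inject small volumes and rear at 18°C, but even thousands of embryos may give no lines this way. Cross every survivor, even the feeble ones, because a single integrated copy is usually better tolerated.
3. If the insulated version also kills them, try an FRT-flanked transcriptional stop cassette between the promoter and Wnt10. Once you have lines, remove the stop with FLP, either in the germline or in your experimental tissue.

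Changing landing site alone is unlikely to rescue the injected generation. It is worth trying if you get transformants that are themselves sickly, and keeping those over a balancer also helps. Finally, confirm that your lines respond to GAL4.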